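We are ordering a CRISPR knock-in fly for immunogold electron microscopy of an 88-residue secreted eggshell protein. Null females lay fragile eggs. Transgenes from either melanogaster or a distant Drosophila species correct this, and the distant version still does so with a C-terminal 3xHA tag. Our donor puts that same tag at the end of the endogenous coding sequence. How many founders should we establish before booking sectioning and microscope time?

Test the exact melanogaster fusion as a transgene in null females before ordering the knock-in. Every correctly edited founder will make the same protein, so extra founders cannot help if the tag disables it. The distant protein's tolerance may depend on terminal structure or processing that yours does not share, and editing the endogenous locus does nothing to remove that risk.

In the same injection round, include a single HA tag and an insertion following the signal peptide. Compare the proportion of intact eggs with wild-type, null and untagged rescue controls, and verify secretion and molecular weight. Build the donor from whichever design restores the shell. Gold particles in the expected layer would not validate it, because inactive protein can get there too.

Keep the tagged distant-species stock in case all native designs fail. You can section its eggs and present the result as surrogate localization. Check the compartment independently by blotting fractionated wild-type egg chambers with an antibody to the native protein, including eggshell markers and a control for cytoplasmic contamination.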